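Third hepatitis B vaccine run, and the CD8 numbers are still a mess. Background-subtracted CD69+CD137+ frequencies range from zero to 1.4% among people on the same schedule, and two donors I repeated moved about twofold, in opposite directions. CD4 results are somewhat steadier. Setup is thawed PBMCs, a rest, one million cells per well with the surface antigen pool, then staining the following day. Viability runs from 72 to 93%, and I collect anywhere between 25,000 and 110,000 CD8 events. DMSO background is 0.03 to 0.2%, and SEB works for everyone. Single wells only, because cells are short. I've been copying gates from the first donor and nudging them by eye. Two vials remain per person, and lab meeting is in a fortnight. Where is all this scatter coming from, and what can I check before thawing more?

My best bet is that you're measuring a very small CD8 response with too few events and moving gates. Hepatitis B protein vaccines mainly induce antibody and CD4 responses, so CD8 values near zero are expected, and 1.4% is the number I'd question. At 25,000 events, 0.1% is only 25 cells, with roughly 40% uncertainty at 95% confidence. Subtracting a similarly noisy background easily produces twofold swings.

Start by reanalysing your existing files. Use one template with time, singlet, live, CD3 and CD8 gates, excluding CD4 cells. Set activation gates by a fixed rule on DMSO, and keep them identical for each donor's peptide well. If the repeats converge, gating was the problem. Then put confidence intervals on the peptide minus DMSO differences using raw counts, to see whether counting noise covers what remains.

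Cell quality comes next, since dying cells bind antibody and stressed cells respond poorly. Plot response and background against viability and run date, and backgate the highest responders for dead cells, doublets or compensation errors. SEB is too strong a stimulus to exclude any of this.

Clean CD8 signals that track strong CD4 responses may be bystander activation. Overnight, IFN-γ from true responders can activate γδ and MAIT cells, which DMSO subtraction won't correct. MAIT cells are mostly CD8+ and vary between donors, though their share of your CD69+CD137+ gate needs checking.

Before lab meeting, I'd thaw only one vial each from three or four donors, including the two repeats and your highest responder. Use DNase, fix the rest time, recount live cells, and stimulate for 24 hours with matched DMSO. Add TCRγδ, Vα7.2 and CD161, and compare results with and without excluding γδ and MAIT (Vα7.2+CD161-high) cells. Run duplicates, shrinking the SEB well to spare cells, and acquire whole wells, aiming for 100,000 CD8 events per condition. Practise on spare buffy coat with a CEF pool, and include that donor in every run.

If CD8 responses still sit near background, report them as below detection, make CD4 your primary readout, and save the last vials.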